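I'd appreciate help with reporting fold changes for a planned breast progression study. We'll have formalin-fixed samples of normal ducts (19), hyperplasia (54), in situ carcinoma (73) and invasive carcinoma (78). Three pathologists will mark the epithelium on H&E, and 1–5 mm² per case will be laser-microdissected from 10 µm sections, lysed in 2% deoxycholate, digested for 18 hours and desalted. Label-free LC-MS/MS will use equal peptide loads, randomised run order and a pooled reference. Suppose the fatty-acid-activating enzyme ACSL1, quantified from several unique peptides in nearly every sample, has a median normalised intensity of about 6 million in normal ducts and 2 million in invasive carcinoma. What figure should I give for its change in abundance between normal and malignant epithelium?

The main thing to weigh with ACSL1 is that adipocytes are rich in it, and normal breast contains plenty of fat. Fat collected with the ducts would inflate your reference and mimic a loss in cancer, and equal loading would not correct that. To explain the whole difference, though, fat would have to supply two thirds of the normal signal. If adipocytes had roughly 30 times more ACSL1 per unit protein than epithelium, they would need to contribute about 7% of the sample's protein. Because they are mostly lipid, with perhaps a tenth as much protein per section area, that means roughly 40% of the dissected area. Even a hundredfold enrichment would require around a sixth. Ducts usually sit within a fibrous cuff, fat is obvious on H&E, and you are laser-cutting marked epithelium, so contamination on that scale in most normal samples is unlikely. Perilipin-1 and FABP4 in the same data would reveal any stray case.

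Normal ducts are also thin, so their outlines may include proportionally more collagen than those of solid tumour. That would dilute ACSL1 in the normal samples and slightly understate the fall. It is unlikely to change the figure much after careful dissection, and several peptides detected in nearly every sample mean that missing values are not driving the ratio.

I would report ACSL1 as about threefold lower in invasive carcinoma than in normal ductal epithelium. That is a carcinoma-to-normal ratio of 0.33, a log2 fold change of about −1.6, or a 67% decrease. Describe it as a ratio of median normalised label-free intensities, reflecting abundance relative to total recovered protein, and give the in situ comparison separately.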